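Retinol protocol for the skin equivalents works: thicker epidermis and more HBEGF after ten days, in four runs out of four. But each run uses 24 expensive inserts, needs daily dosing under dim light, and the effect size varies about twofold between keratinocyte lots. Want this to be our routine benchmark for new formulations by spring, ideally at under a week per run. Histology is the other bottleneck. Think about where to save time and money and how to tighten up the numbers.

My best bet is a short HBEGF qPCR assay for routine ranking, with ten-day histology kept for finalists.

1. I'll run one bridging time course, comparing vehicle and retinol at days 1, 2, 4 and 10 in triplicate, using the usual 24 inserts. HBEGF should rise before thickness does, and CRABP2 gives a second retinoid readout.
2. Routine runs can then drop to 12 inserts, covering vehicle, reference retinol and two candidates in triplicate. Staggered tissue builds would keep maturation from delaying testing.
3. To tighten the numbers, I'll bank one responsive keratinocyte lot at a fixed passage and report results relative to each run's reference. That dose must be submaximal, or good formulations will all look alike.
4. Single-use amber aliquots under argon at −80°C will simplify dosing. A 48-hour assay needs only two doses, while longer runs could go to alternate days after a side-by-side check.
5. I'll halve each tissue for RNA and fixation, section only the finalists in batches, and measure thickness blind as epidermal area divided by length.

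Before spring, I need to show that weak, medium and strong formulations rank the same early and at day 10, including in a second lot. An irritant control matters because irritation also raises HBEGF. If rankings disagree, I'll try Ki-67 at day 4 or 5.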